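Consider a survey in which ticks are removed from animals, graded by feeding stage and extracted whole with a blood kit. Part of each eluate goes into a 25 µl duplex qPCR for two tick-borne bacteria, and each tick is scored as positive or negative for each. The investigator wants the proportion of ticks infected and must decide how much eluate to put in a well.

The usual approach loads 5–10 µl to catch light infections, but it assumes that any target reaching the well will amplify. A positive actually requires two events.

First, a copy must be sampled. If N copies lie in an eluate of volume V, a total tested volume v contains Nv/V on average. The chance of at least one is 1 − exp(−Nv/V).

Second, the reaction must work. Ticks that have attached to a host can carry inhibitors through purification, even when flat. Let f be the fraction of infected extracts that fail at a given volume per well. For true prevalence p, we expect approximately:

Observed prevalence = p × (1 − f) × [1 − exp(−Nv/V)].

At 100 copies per 100 µl, the sampling term is already 0.98 for two 2 µl wells. Loading 10 µl gains two percentage points at most, while failures may affect something like a third of apparently negative extracts. Hence we choose 2 µl of undiluted extract in duplicate, adding wells if lighter infections matter.

Next we must show that f is near zero, especially since findings differ between labs. Inhibition here tends to be all or nothing, so normal Cq values in a few extracts prove little. It also depends on the target, so each needs its own count.

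Take 40–50 negative extracts spanning every host species and feeding stage, without substituting unfed ticks. Spike both targets into the master mix at 10,000 copies each per reaction. Test 2, 5 and 10 µl beside a spike-only control, check Cq and count outright failures. Accept only a volume with none, going lower if necessary. Setting (1 − f)^n = 0.05 shows that zero failures in n extracts gives an upper 95% limit of about 3/n.

Finally, retest all larger-volume negatives at the accepted volume. Selecting negatives enriches for inhibition, so their failure rate cannot serve as a correction factor.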